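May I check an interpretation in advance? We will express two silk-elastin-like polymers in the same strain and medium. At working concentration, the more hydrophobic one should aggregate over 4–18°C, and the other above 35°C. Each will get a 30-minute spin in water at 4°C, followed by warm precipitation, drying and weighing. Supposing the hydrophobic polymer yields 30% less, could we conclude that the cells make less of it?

You would be comparing amounts after a separation that finds one sample at the beginning of a phase change and the other far from it. Identical handling needn't give identical recovery in that case. Partly aggregated material drains into the pellet as a spin continues, probably because more of its small particles have time to settle, while dissolved material stays behind.

Your hydrophobic polymer could therefore be undercounted, and a purification loss reported as weak expression. I can only suspect this, since silk segments bring their own ways of associating.

For a plain hydrophobic elastin-like protein just starting to aggregate, most remains in the cold supernatant, but about a third goes missing over 30 minutes at 17,000 g, versus about a sixth over 2. Those sizes are thinly supported, yet large enough to explain your whole difference. Compare expression in whole-cell samples first. Then spin portions of each preparation for 2 and 30 minutes and quantify polymer in pellet and supernatant, allowing for volumes. If the spin is responsible, the gap should narrow at 2 minutes, with the missing polymer appearing in the pellet. Use the briefest spin that clarifies adequately before you try equalising solubility with urea, as 4 M may put the transition beyond any practical warming.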